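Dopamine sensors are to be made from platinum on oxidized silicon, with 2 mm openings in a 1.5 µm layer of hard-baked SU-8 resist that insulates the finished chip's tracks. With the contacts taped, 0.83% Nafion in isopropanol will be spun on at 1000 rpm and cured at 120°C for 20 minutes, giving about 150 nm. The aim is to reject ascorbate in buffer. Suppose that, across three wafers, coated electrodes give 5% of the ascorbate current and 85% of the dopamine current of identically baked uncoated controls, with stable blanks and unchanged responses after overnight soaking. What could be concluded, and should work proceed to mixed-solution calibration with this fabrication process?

When the Nafion solution lands on the wafer, it meets openings 2 mm wide and only 1.5 µm deep. These are very shallow steps, so although a thicker rim may form against the resist, nearly all the platinum should be coated as a flat surface would be. The isopropanol evaporates quickly, and hard-baked SU-8 is crosslinked well enough to tolerate both that brief wetting and 20 minutes at 120°C. The tape keeps the contacts clear. Baking might alter the platinum surface, but your controls had the same bake, so that cannot explain the difference.

Next the chip goes into buffer, where the film takes up water and swells. This is when it might lift or crack, letting ascorbate reach bare metal, or when liquid might creep under the insulation. Either should show up as rising currents or drifting blanks, and you have stable blanks and unchanged responses after a night of soaking. Seeing this across three wafers also argues against one lucky coating.

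An ascorbate anion approaching the wet film is repelled by its sulfonate groups, whereas protonated dopamine enters readily. A layer that merely blocked the electrode would suppress both to a similar extent. Keeping 85% of one signal and 5% of the other amounts to a seventeenfold improvement in dopamine selectivity over bare platinum, consistent with the intended charge exclusion.

Once both molecules are present, ascorbate can reduce oxidized dopamine back to dopamine and inflate its signal, and a large excess of ascorbate could still contribute appreciable current at 5% of its bare response. Those effects limit what you can claim about mixtures today, but they are what the next calibration measures, and neither points to a fabrication fault. Protein fouling lies outside your stated aim of working in buffer.

On these results, you could conclude that the process reproducibly rejects most ascorbate, preserves most of the dopamine response and is stable at least overnight. Proceed to mixed-solution calibration with the fabrication unchanged.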